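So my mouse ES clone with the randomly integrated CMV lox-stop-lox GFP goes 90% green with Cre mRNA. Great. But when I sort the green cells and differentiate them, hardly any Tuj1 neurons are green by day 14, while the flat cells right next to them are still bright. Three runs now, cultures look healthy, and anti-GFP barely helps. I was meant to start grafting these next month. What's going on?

Your reporter is most likely being silenced as the cells become neurons. A recombined reporter can go dark in one cell type while its neighbours stay bright. CMV is often weak in ES-derived neurons, and a random integration site can make that worse. Sorting green cells established that recombination worked, and the poor antibody rescue suggests there is little GFP to find.

The other possibility is that a few unrecombined cells came through the sort and produced most of your neurons, though that is unlikely three times over. To check, enrich the neurons, sort the GFP-negative ones and PCR across the stop cassette, with untreated and green ES cells as controls. A predominantly excised allele means expression has shut down. An intact cassette means you should subclone after Cre.

I'd start replacing the line now, changing both promoter and locus. The quickest reliable route is to get ES cells with a CAG reporter targeted to Rosa26, such as Ai9, Ai14 or mTmG. Targeting your own parental line also works, but allow two to three months with validation. If you only need to identify donor cells, an established constitutive line with proven neuronal expression will do.

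If next month is fixed, introduce CAG-GFP by piggyBac, or use an EF1α lentivirus, and test a sorted pool or several clones. These integrations can still be silenced, so keep Rosa26 as the fallback. I wouldn't try rescuing the current clone with HDAC inhibitors or azacytidine, since the effect tends to be transient and they alter differentiation.

Silencing varies with the line and cell type, so before grafting, take any replacement to day 21 or later and look for labelling in at least 90% of Tuj1 and NeuN or MAP2 positive cells. Check the karyotype, then run a small pilot graft. If your line is male, female hosts let you verify donor identity independently by Y chromosome FISH.

Don't graft the present clone with GFP as the only marker, because you would miss the neurons and could wrongly conclude that the grafts made hardly any.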